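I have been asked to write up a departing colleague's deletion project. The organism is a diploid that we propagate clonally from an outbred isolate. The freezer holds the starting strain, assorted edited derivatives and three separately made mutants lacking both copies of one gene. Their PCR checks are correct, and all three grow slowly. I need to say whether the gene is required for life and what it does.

Ordinarily I would trust agreement among independent mutants, but all three could have lost heterozygosity across a chromosome, perhaps because only such cells survive the deletion. PCR would miss that, leaving both conclusions unsupported.

I will first sequence the parent, every null and control edits, then plot alternate reads over total reads at the parent's heterozygous sites, genome-wide. Runs going from 0.5 to 0 or 1 reveal the loss, and finding them only in nulls suggests selection. If every null has long runs, essentiality stays open and the slow growth is confounded.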